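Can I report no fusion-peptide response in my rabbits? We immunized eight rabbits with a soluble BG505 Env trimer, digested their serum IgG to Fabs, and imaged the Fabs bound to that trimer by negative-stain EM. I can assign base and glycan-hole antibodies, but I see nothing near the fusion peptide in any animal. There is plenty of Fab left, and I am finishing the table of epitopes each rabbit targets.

Not yet. The immunogen alone can miss antibodies, particularly at conserved gp41 sites, possibly because dominant strain-specific binders obscure them. Complex every rabbit's Fabs separately with a related, stable, native-like trimer that the animals never received and that their sera bind in ELISA. Keep conditions and particle counts comparable. List every epitope seen on either trimer as that rabbit's minimum repertoire, since the new probe may miss gp120 responses. The evidence is limited, so repeat the BG505 complexes to check sampling variation. Report remaining blanks as "not detected with these probes."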